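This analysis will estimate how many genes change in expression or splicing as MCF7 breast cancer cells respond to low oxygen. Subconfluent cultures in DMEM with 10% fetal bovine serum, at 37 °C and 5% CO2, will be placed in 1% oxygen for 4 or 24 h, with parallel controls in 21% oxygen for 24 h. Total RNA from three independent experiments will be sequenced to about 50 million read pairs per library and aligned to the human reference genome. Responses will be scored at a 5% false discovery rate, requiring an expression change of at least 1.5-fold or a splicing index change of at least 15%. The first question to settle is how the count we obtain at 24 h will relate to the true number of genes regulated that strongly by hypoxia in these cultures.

The 24 h exposure to 1% oxygen is long enough to raise the question of whether dying cells contribute to the count. For that to matter, a substantial share of the harvested RNA would have to come from them. However, 1% oxygen still supports respiration, and subconfluent MCF7 cells in DMEM with serum tolerate it well for a day, increasing glycolysis and perhaps slowing their growth. The few that die tend to detach and contribute little RNA. Cell death should therefore not appreciably inflate the count, and the changes will be read as a regulated response, both direct and downstream.

The count will be taken as a reasonable, probably somewhat low, estimate of the true number. Roughly 5% or fewer of the calls should be false, and genes near the effect thresholds will fall on either side by chance. Three replicates at 50 million read pairs will capture most strong changes in well-expressed genes but miss some modest changes in scarce transcripts. The shortfall will be greater for splicing, which depends on reads covering particular junctions.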